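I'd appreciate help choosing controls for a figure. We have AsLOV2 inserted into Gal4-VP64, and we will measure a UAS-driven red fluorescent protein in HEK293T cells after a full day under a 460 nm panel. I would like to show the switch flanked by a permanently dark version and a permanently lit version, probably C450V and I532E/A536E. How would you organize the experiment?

A full day of exposure is long enough for both of your reference mutants to respond. In this switch, each can change expression about twentyfold overnight. I532E/A536E probably does so because it only partly mimics the lit state. The alternative dark mimic Q513L stays put, although labs disagree about these mutants and you should verify all three yourself.

Add Q513L and a Gal4-VP64 with no insertion to your set. Split every construct, including the parent, between darkness and the panel at your final settings. Keep fluorescence unsaturated and correct for autofluorescence.

Check the insertion-free protein first, because a change there means that light influences the assay independently of AsLOV2. If it is stable, any mutant that moves is disqualified as a fixed reference. Next, compare each dark mimic's absolute signal with the unlit parent's, since an inactive protein would be stable too. Confirm expression if your switch is off in darkness.

Present I532E/A536E in darkness as a partial lit mimic, and show a dark reference only if it matches the unlit parent under both conditions.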